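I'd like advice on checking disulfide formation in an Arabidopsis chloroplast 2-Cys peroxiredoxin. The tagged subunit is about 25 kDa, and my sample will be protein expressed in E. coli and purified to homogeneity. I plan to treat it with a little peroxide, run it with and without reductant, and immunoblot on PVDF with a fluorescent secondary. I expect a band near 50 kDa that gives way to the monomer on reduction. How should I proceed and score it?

Score it as the disulfide-linked dimer. A reductant-sensitive band near 50 kDa calls for suspicion in leaf extracts, where Arabidopsis activase blots show extra signal at the Rubisco large subunit when reductant is omitted. Your protein is purified from E. coli, so there is no Rubisco in the lane.

Split the treated sample, reduce one half, and load equal amounts with an empty lane between them. Look for loss of the upper band together with a gain at 25 kDa, and report that conversion as reduction of the intersubunit disulfides.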